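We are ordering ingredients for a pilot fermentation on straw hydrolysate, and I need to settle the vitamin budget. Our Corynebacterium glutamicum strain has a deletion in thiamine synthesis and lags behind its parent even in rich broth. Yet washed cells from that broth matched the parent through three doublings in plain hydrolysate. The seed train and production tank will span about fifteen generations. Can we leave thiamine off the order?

Keep it on the order until you have tested thiamine-depleted cells. Internal cofactor survives washing and is reused, supporting roughly log2(starting content/minimum required content) doublings. An eightfold reserve would explain your flasks, whereas fifteen generations would take about a thirty-thousandfold reserve. The lag in broth is no reassurance, because demand may differ in hydrolysate.

Confirm the requirement in defined medium, and find a thiamine level that lowers final yield while leaving cells viable. Preculture mutant and parent at that level and at an ample one. Transfer all four cultures into hydrolysate with and without thiamine, titrating this addition separately. Track log2(final count/initial count) through at least fifteen generations, transferring as needed.

If the depleted mutant alone stalls and thiamine restores growth, budget for the vitamin using that titration. If thiamine does not help, check for starvation damage or poor delivery. Drop the supplement only if the depleted mutant keeps pace throughout, including at production density. This precaution rests on growth evidence from another species and cofactor, so let your flasks decide.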